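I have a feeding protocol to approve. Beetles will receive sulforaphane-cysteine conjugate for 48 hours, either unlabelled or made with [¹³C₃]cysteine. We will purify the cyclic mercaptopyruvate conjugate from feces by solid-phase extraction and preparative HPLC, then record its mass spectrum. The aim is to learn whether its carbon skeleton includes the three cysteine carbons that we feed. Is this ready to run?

Natural heavy isotopes are the obvious worry, but the unlabelled group gives me that background.

I also notice a long workup, which lets unstable molecules turn into later ones and misleads whenever the answer depends on the part that changes. Here a 4-amino analogue, one dalton lighter, spontaneously loses its cysteine nitrogen during purification and becomes our target. That would undermine a claim of transamination.

But we are asking only about carbon. Replacing an amino group with a hydroxyl leaves all three carbons in place, so molecules formed in the beetle and on the column report the same ancestry. Conversion may well happen, and cannot create or remove the three-dalton shift. I'll approve the protocol unchanged.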